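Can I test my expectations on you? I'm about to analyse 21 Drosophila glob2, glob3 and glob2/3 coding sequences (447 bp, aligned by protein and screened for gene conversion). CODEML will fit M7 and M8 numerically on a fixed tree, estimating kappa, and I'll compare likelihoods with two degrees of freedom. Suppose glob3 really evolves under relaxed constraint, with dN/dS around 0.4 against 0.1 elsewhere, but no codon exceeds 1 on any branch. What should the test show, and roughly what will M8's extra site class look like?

The starting point is what these models can see. M7 and M8 let dN/dS vary among codons but give each codon the same value on every branch. If glob3 accounts for roughly a third to a half of the tree length, rates of 0.4 and 0.1 blend to about 0.2–0.25. Averaging values that never exceed 1 cannot produce a true value above 1, so relaxation simply shifts or broadens a distribution that M7's beta can already describe.

One concern is that M8 could stall at a local optimum. This does happen, but it would change the conclusion only if a missed peak lay about 3 log-likelihood units above M7, since twice the difference must exceed 5.99. With no positively selected codons, the available gain will usually be only about 0–1 unit, so there is no real signal for a stalled run to hide. Starting from a few different values and confirming that M8 scores at least as well as M7 is sufficient.

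Conversely, M8 can win without positive selection if the beta fits a cluster of neutral sites poorly. That would need a substantial, distinct group near 1 across much of the tree. Here there are only 149 codons, so a 5% class contains about seven, and the relaxation affects only part of the tree. Such a false signal is unlikely, and the two-degree-of-freedom test tends to be conservative.

The test should therefore be nonsignificant, with nearly equal likelihoods and a statistic of roughly 0–2. M8's extra class will probably have a proportion near zero, making its dN/dS essentially arbitrary, or hold a few percent of sites at or just above 1, the usual lower bound in CODEML. No sites should have convincing support for positive selection. Demonstrating the relaxation itself requires a branch model giving glob3 its own ratio.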